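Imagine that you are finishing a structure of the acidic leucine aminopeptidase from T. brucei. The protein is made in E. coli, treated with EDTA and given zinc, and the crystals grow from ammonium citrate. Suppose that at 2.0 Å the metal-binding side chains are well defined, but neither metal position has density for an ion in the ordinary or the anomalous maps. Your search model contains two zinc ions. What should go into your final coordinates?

Now, there is a well-founded reason to be careful with this protein. Even after EDTA, with zinc as the only metal supplied, its crystals can contain something else, most likely manganese. That matters when you see a strong peak in the active site and name it after the bottle you used. Both elements give anomalous signal near 1 Å, so for an occupied site you would record X-ray fluorescence and, if zinc were missing or another metal turned up, compare maps from either side of the zinc edge.

But look at what we have here. The side chains are clear, and there is no metal density between them. Crystals grown in citrate can lack one or both ions. With no ion to build, you have no element to get wrong, and a second wavelength has no peak to test.

So you do what you would normally do, and build what the density supports. Delete the two zinc ions inherited from the search model, finish refinement, and mention the citrate in your methods. Deposit the structure with both metal sites empty.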